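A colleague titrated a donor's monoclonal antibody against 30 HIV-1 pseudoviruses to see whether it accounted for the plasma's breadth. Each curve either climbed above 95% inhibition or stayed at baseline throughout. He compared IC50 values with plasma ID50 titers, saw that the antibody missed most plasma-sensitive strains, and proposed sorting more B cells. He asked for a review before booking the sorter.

His analysis is appropriate. IC50 coverage misleads when an antibody's curves level off near or below 50%, because real activity then gets recorded as resistance. That situation calls for comparing a control-validated absolute IC20 with plasma ID50. Here, every responding virus was almost completely neutralized and the others showed no inhibition, so a lower cutoff has no hidden activity to recover. He should keep IC50, report that this antibody alone does not account for the plasma's breadth, and go ahead with the sort.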